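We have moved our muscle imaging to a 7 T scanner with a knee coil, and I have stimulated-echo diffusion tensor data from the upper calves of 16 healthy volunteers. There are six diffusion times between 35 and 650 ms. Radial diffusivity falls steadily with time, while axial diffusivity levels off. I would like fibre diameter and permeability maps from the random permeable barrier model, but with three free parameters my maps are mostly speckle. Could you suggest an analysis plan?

The usual remedy is to fix free diffusivity D0 to axial diffusivity (AD), but that probably sets it too high at any field strength. The model then sees exaggerated restriction and returns fibres that are too thin and too permeable. Calibrate D0 instead.

1. Average each volunteer's radial diffusivity over a large muscle region at every time, and fit D0, τ and ζ freely.
2. Divide that D0 by mean AD above 50 ms. Expect about 0.9, but use your own cohort's ratio, since that figure lacks histological confirmation and may not transfer between scanners.
3. Fix each volunteer's D0 to the cohort ratio times their mean AD, and bound τ around your regional estimates.
4. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise matching yours. Take the median best match, with diameter given by 2√(D0·τ)/ζ.
5. Refit with D0 shifted by ±10%, and compare your histograms with random parameter draws, which also look realistic.

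Report diameter, cross-checked against the regional fits. Permeability, √(D0/(4τ)), will mostly reflect your constraints.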